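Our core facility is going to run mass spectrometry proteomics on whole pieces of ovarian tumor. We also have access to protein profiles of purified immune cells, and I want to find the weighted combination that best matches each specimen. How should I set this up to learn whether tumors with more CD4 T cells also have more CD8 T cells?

The fit itself can distort the relationship you want to measure. With TCGA RNA-seq and microarray references, least squares gives negatively correlated CD4 and CD8 estimates in thyroid carcinoma and uterine carcinosarcoma. The likely cause is a few hugely expressed genes moving signal between similar references. A tenfold residual costs a hundredfold, and trimming references overlooks genes that are extreme only in tumors. For proteomics, take this as a reason to check, and adapt the RNA procedure as follows.

1. Batch-correct specimens and references together, keeping different cancer types in separate fits.
2. Wherever cell types correlate at 0.9 or above, keep just one. Should that apply to CD4 and CD8, these references cannot answer your question.
3. List the most abundant 1% of signature proteins in each reference, and exclude everything on any list.
4. Fit by nonnegative least squares, then calculate Pearson's r between the subsets across specimens. Above -0.3, keep the fit, although passing does not guarantee accuracy.
5. At -0.3 or below, identify each specimen's most abundant remaining signature protein. Remove all of these from every specimen and reference, and refit. Repeat until r exceeds -0.3.
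6. Confirm that proteins distinguishing the subsets remain, since the discarded ones may carry real differences.
7. Compare each estimate with staining for that subset. If they disagree, the markers run out or the anticorrelation persists, first try one combined T-cell reference.
8. Report the removed proteins and the starting and final correlations. Do not add or divide the coefficients, which are not comparable between cell types.

Even for RNA, pruning is a workable response with no demonstrated gain in accuracy. Above all, a pruned correlation cannot tell you whether the subsets occur together, because your stopping rule chose it. Reserve tissue sections now, and base that conclusion on the CD4 and CD8 stains.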